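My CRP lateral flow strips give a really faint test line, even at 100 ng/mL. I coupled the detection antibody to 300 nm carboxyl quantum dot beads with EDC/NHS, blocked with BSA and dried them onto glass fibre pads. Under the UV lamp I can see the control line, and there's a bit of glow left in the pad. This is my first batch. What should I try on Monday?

My best bet is too little active antibody on the beads or poor release from the pad, although some leftover glow is normal. CRP can also hook, so 100 ng/mL may not be your brightest point.

On Monday, run 0, 1, 10, 100 and 1,000 ng/mL on your dried strips. Alongside, dip strips without conjugate pads into the same samples mixed with an equivalent amount of undried conjugate. PBS with 1% BSA and 0.5% Tween 20 is a reasonable running buffer.

If the wet version is much brighter, fix the drying. Pretreat pads with 0.5% BSA and 0.1% Tween 20, apply the beads in 5 to 10% sucrose or trehalose, and dry at 37 °C. If lower concentrations are brighter, you have a hook, so dilute the sample. A bright band where the membrane starts suggests clumps, which call for brief sonication or a faster membrane.

If everything flows but stays faint, recouple. Activate with fresh EDC/NHS in MES at pH 6, wash, then add 50 to 100 µg of antibody per mg of beads, free of Tris, glycine and BSA. A visible control line doesn't prove the antibody still binds CRP.

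Should that fail, spot capture antibody at 1 to 2 mg/mL and confirm the pair works by ELISA. Check whether either clone needs calcium, too. If the antibodies are fine but coupling stays poor, dots at the bead surface may be blocking carboxyls, which a titrated COOH figure won't reveal. Compare your beads with plain ones by toluidine blue binding, reading the released dye in the supernatant.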